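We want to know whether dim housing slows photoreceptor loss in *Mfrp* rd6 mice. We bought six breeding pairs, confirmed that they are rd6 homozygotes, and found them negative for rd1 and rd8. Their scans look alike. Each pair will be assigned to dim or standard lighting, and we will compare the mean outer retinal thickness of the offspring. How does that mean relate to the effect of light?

A simple difference in means could credit the lighting with an effect that was inherited. Purchased rd6 stock can carry *Pde6b* rd10, which lies in exon 13 and passes an rd1 assay aimed at exon 7.

Start from how each thickness arises. At four weeks, an rd6 mouse retains roughly three quarters of normal outer retina. One that is also homozygous for rd10 retains roughly a quarter, and loses its outer nuclear layer by six weeks. If a fraction f of pups are rd10 homozygotes, then:

Mean relative thickness ≈ 0.75(1 − f) + 0.25f = 0.75 − 0.5f.

Two carrier parents give f = 1/4 on average, lowering the mean by about an eighth of normal thickness. Because lighting is assigned by pair, that deficit can fall entirely in one group. Carriers show no detachment, so you must bring f to zero by testing parental DNA.

1. Before pairing, type every founder for rd10 alongside rd6, rd1 and rd8. Amplify exon 13 separately and Sanger sequence c.1678C>T. On the coding strand, C is wild-type, overlapping C and T is a carrier, and T is a homozygote.
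2. Breed only rd6 homozygotes clear at the other three sites. Replace carriers, or cross them to noncarriers and select clean rd6 homozygotes. Archive DNA and test imports.
3. Examine the first litters by optical coherence tomography (OCT) at four and six weeks. Detachment or severe thinning in a subset suggests a second mutation. Keep watching later generations, since a recessive allele appears only when carriers meet.
4. For unexplained outliers, sequence affected and unaffected relatives' genomes at about 30-fold coverage. In an affected-by-unaffected cross with mixed offspring, filter for affected homozygous with unaffected heterozygous, and for affected heterozygous with unaffected wild-type. Prioritize coding variants and confirm them in more mice.

These rough thicknesses rest on one colony, and the frequency of rd10 is unknown. Step 1 settles it for yours.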